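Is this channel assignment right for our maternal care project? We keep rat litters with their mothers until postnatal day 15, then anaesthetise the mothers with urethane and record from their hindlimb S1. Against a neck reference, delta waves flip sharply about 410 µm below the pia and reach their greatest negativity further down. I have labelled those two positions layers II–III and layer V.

The depth at which delta changes sign depends on which synaptic currents dominate. In pups aged 14–16 days, middle-layer sinks are immature, so the flip is gradual, lies around 750–900 µm and accompanies a layer VI maximum. Adult labels would be wrong for those recordings.

Your probe is in the mothers, however, and they have adult cortex. A sharp flip at 410 µm is just what you should expect. Keep layers II–III for the reversal and layer V for the largest negativity, and carry on with your analysis.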